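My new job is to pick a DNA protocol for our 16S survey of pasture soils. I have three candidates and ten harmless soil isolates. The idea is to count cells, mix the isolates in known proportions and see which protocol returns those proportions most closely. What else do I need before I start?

A mock can read badly under methods that do well elsewhere. Some ATCC MSA2002 material gives a large *Bacillus* excess in V4 sequencing, while the same extractions recover Zymo's mock passably. My mixture might be fine, but I should check before blaming protocols for every mismatch.

I will buy a whole-cell mock as an independent source and extract it and mine in duplicate with each candidate. If all three severely warp one mixture alike, I will write that up and base my preliminary pick on the other. Failing that, I will score both.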